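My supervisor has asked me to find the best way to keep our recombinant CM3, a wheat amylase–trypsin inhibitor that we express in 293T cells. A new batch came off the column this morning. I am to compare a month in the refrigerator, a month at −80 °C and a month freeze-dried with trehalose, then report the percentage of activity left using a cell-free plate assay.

Ordinarily I'd reach for amylase or trypsin, but CM3 from this host may inhibit neither on day zero, leaving me no baseline. I'll start with α-glucosidase, which has the best support as its target. That support is narrow, so the pilot must happen before I store anything.

Each well gets 50 µL of yeast enzyme, about 0.1 U/mL in 100 mM phosphate at pH 6.8, plus 50 µL of diluted CM3. After 10–15 minutes at 37 °C, I'll add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and monitor 405 nm for 20 minutes. Using blank-corrected slopes, I = 1 − (CM3 slope / matched-buffer slope).

I need to see dose dependence, a positive acarbose control and a negative mock purification. Should fresh protein fail, I'll change the α-glucosidase source before blaming the batch. Trehalose can interfere, so I'll remove it or match it throughout.

Next month I'll report 100 × IC50(fresh) / IC50(stored). If inhibition never reaches half, I'll use 100 × I(stored) / I(fresh) at one dose where the response is roughly proportional.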